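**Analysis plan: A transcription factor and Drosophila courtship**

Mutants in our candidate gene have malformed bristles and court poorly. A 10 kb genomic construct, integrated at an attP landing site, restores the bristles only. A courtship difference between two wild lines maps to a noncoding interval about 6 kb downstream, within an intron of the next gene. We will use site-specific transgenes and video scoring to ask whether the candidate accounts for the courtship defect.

The telling detail is that a compact construct restores one trait while the other maps outside the gene. This suggests long-range regulation. Extending the construct just through the interval could still fail, because the cross reveals only where the lines differ. Shared, essential elements could lie far away on either side.

**Prerequisite.** We will confirm the gene's role in courtship with independent alleles and complementation tests.

**Primary construct.** We will start with roughly 25–40 kb on each side, extended as necessary to include the whole downstream neighbor. The upstream flank will stay long. Worm arrays can assemble such spans from overlapping fosmids, but site-specific integration calls for one continuous clone, so we will use an attB-bearing BAC. These distances are borrowed from a single nematode locus and are only a starting guess for flies.

**Controls.** We will compare the full span with two shorter clones, each retaining the gene and one long flank, as well as the 10 kb construct and a marker-only vector. All will share a landing site and genetic background. The marker control matters because markers can alter courtship.

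**Scoring.** We will test at least three independent integrants per construct in at least three sessions each. Bristles and courtship will be analyzed separately. The primary contrast is courtship in mutants carrying the full span against those carrying the marker alone.

**Decisions.** If only the full span rescues, we will trim each end in turn. We will also disrupt the candidate within the BAC, which should abolish rescue if it is responsible. If nothing rescues, we will widen the span or change landing sites before rejecting the gene.

**Interpretation.** Rescue alone will not distinguish distant enhancers from protection against silencing. We will not infer the relevant neurons from any reporter that fails to restore courtship.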